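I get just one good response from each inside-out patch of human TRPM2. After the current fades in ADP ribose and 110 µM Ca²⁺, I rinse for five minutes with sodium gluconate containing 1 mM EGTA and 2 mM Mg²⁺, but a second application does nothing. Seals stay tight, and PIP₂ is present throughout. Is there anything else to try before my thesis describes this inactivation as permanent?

Your 1 mM EGTA still leaves around 1 nM Ca²⁺, and inactivated human TRPM2 appears to bind Ca²⁺ tightly enough to stay trapped there. Switch to 10 mM CDTA at pH 7.1, which should reach low picomolar levels. Remove the Mg²⁺, since it competes for CDTA, and keep ADP ribose out, since it stabilizes the trapped state.

On one patch, wash with EGTA and then CDTA for several minutes each, testing after each with a 1–2 s pulse. Expect only partial recovery. The evidence is qualitative, so let this comparison guide your wording.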